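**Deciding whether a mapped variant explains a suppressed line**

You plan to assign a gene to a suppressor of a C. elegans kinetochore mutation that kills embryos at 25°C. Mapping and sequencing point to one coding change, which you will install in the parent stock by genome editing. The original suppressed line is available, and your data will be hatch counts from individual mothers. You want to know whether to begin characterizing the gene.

**Possible symptom.** The edited line hatches barely better than the parent at 25°C, although the original line does well.

**What it means.** This does not exclude the gene. An allele can be essential for rescue in the original line, give very little rescue when installed in the parent, and suppress clearly at a slightly lower temperature. This is established for one suppressor of a centriole duplication defect. Its frequency elsewhere is unknown, so check your line.

**Possible causes.** The cause is unresolved. Other variants might strengthen rescue in the original line, or the edited line might carry something harmful from editing or from the stock. A second, independent edit tests for an editing accident but cannot exclude a stock variant. The procedure is useful in either case.

**Procedure.**

1. Score the edited line at 25°C and at a slightly milder setting, such as 24.5°C. The half-degree step is a working value that has not been optimized. Calculate viability as hatched embryos divided by all embryos laid.
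2. Check the temperature at the plates, since a small incubator error could erase the difference.
3. Score unedited parent beside the edited line at each setting. Use its viability as the baseline, because it may also improve with cooling.
4. If the coding change lowers viability alone, calculate the baseline as parent viability multiplied by candidate-only viability at that temperature.
5. Return the candidate to wild type in the original line. Compare reverted and unreverted worms at 25°C. Loss of rescue shows that the change is required there, regardless of the edited line's performance.

**Resolution.** With clear rescue at 25°C, proceed without the milder test. With survival clearly above baseline only at the milder setting, proceed and describe the allele as a partial suppressor. With neither, characterize the gene if reversion abolishes or clearly reduces rescue, and otherwise examine other candidates.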